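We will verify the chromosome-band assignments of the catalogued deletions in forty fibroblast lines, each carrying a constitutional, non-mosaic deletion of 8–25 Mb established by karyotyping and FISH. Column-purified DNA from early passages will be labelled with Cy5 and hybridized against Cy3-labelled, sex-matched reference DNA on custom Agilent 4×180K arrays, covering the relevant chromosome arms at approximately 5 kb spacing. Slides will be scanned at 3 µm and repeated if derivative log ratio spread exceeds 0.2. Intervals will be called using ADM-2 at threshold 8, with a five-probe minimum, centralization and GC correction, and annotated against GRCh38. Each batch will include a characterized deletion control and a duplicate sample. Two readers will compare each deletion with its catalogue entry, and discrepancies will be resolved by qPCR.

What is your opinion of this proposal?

Consider what happens to a deleted chromosome between the original karyotype and the slide. The fibroblast carrying it is grown, probably frozen and thawed, and grown again. If the culture were a mixture, normal cells could overtake it and erase our signal. Here the deletions are constitutional and non-mosaic, so there should be no normal population waiting to expand. Early passage also limits the opportunity for new rearranged clones to take over.

Once we extract the DNA, the deleted interval remains at one copy against two in the reference, giving an ideal log2 ratio of minus one. Dividing cells can add gentle waves because some regions replicate earlier, and labelling can add dye or GC bias. Those effects should be much smaller than our step, and GC correction and the noise limit provide protection. At 5 kb spacing, each deletion spans roughly 1,600 to 5,000 probes, comfortably beyond the calling requirements.

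Centralization deserves a look because this is a targeted array. If deleted probes dominated the design, the software could mistake them for the normal baseline. However, 180,000 probes at this spacing cover 900 Mb as a rough estimate, so even the largest deletion affects only about three percent. Plenty of normal sequence remains to anchor each sample.

We should also expect some band names to shift. Microscopy locates boundaries less precisely than an array, and GRCh38 band coordinates are themselves approximate. Finding such differences is part of the purpose, and qPCR can confirm copy number in disputed intervals. Repeats may blur an occasional endpoint, but usually by less than a band. The array will miss balanced rearrangements, although we do not need those to locate the missing material.

I would go ahead as planned. I am quite confident that the risk of misleading assignments is low, because the deletions should persist through handling and are very large relative to the array's resolution.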